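The crosslinker DSP is meant to hold protein partners together for isolation. At usual doses, however, it sends most of a fragment of the protein FMRP into the discarded pellet, probably by building networks large enough to spin down.

Similarly, the protein vimentin forms thick bundles with zinc, but few reach the electron microscope, probably because they attach poorly or are rinsed off. In each case, preparation makes plentiful material seem scarce.

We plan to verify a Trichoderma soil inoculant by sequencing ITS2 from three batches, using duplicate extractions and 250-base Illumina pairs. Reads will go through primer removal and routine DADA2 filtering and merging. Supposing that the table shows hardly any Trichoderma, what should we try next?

Look first at what the workflow throws out, since a target with unusual properties can be removed almost entirely by an ordinary cleanup. Failed read pairs are our pellet and rinse, and ignoring them could condemn a good batch.

Trichoderma's forward reads can collapse in quality around base 125, so filtering and merging can erase it even from a pure culture. Simply relaxing maxEE is unlikely to help, because the bad tails still block merging. Cut them off as follows.

1. Run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on all primer-free, unfiltered reads.
2. Filter surviving pairs with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50.
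3. Relearn errors, denoise and merge, checking that 12 bases of overlap remain.
4. Compare retention and Trichoderma counts with the original analysis.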